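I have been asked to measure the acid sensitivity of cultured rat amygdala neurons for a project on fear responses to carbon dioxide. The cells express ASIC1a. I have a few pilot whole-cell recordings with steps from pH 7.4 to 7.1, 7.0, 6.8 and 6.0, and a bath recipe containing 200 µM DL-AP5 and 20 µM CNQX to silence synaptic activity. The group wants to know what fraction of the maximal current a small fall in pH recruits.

The bath needs changing before I collect more cells. The L-isomer in DL-AP5 directly potentiates ASIC1a near pH 7.0, as do glutamate, aspartate, NMDA and AMPA. It leaves the saturated peak at pH 6.0 alone, so normalizing to that peak would preserve the error.

How much could it matter? With I/Imax = 1/[1 + 10^(n(pH − pH50))] and an illustrative n of 3, moving half-activation from 6.72 to 6.82 takes the fraction at pH 7.0 from about 0.13 to 0.22. That fraction is the very thing I must report. The evidence is limited, and I do not know the size in these rat cells, but I cannot assume 200 µM is inert.

1. I will put 50 µM D-AP5 and 10 µM NBQX in every solution, with 10 µM LY341495 if metabotropic receptors matter. I will avoid CGS19755, which also blocks glutamate's action on ASIC1a.
2. I will match pH within 0.02 units after adding drugs, because an error of 0.1 imitates the entire effect.
3. I will compare no AP5, D-AP5 and L-AP5 using steps from 7.4 to 7.0, over a minute apart. That will help me judge the pilot recordings.
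4. If anyone wants to keep CNQX, I will test it with the same steps, with and without glutamate, ideally in ASIC1a-expressing cells lacking glutamate receptors.
5. I will confirm that ASIC blockade removes the current, then record the full curve in the new bath.

If the project moves on to survival under oxygen-glucose deprivation, the new recipe will not be enough. Even these blockers can raise extracellular glutamate and worsen ASIC-dependent death. I would then measure glutamate in the medium and compare vehicle and D-AP5, each with and without 100 ng/mL psalmotoxin-1 to inhibit ASIC1a.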